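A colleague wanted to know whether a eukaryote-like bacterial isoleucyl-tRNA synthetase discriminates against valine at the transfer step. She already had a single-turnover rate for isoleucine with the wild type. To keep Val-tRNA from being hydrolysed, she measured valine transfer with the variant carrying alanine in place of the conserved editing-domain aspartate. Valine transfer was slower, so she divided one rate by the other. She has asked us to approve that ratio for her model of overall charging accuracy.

The ratio should not go into the model yet, because both the amino acid and the protein changed between the measurements. Although the aspartate lies far from the synthetic site, replacing it can slow transfer roughly threefold. An enzyme that transfers both amino acids equally well could therefore appear selective.

She needs to measure isoleucine transfer in the variant. She should preform the adenylate, mix it with limiting labelled tRNA, and plan for one third of the wild-type rate. A pilot at time t, equal to three wild-type half-lives, divided by an endpoint at forty, gives the fraction f once background is subtracted from both. Then k = −ln(1 − f)/t. She can sample at 0.25, 0.5, 1, 2 and 4 times 0.693/k and fit a single exponential, checking the plateau and that doubling the enzyme leaves k unchanged.

The model needs k(Ile)/k(Val), with both rates from the variant. Multiplying her valine rate by three is no substitute, since slower transfer is established in only one orthologue and hers may differ.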